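Dear student,

We make human UDP-glucose dehydrogenase in bacteria to study the enzyme free of its regulators. Yet it emerges gripping a bacterial imitation of its natural inhibitor, which survives dialysis. It looks pure and is sluggish before anyone adds a thing.

Growers of wheat without the zinc transporter MTP1 meet something similar. Unsupplemented compost contains enough zinc to sterilise the flowers, so adding more cannot lower the yield. Neither untreated condition is really untreated. Now to your plan.

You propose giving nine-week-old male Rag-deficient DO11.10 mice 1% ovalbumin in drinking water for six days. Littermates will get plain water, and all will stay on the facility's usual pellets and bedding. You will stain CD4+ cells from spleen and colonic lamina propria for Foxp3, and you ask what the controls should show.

You too are withholding one substance from a system that may contain a stand-in, which would move the controls towards the treated group. Pellets and microbes probably offer your receptor its own imitation antigen. Colonic induction might then look weak, and you might blame the feeding.

Expect very few splenic regulatory cells and essentially none in thymus, but be ready for a colonic percentage above wild type without any ovalbumin. Results elsewhere conflict, so find out what our colony does. Don't let Helios, Neuropilin-1 or demethylation persuade you that the cells are thymic, as this background can match on all three.

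Please examine those three tissues in untreated mice, with wild-type comparators. Rear some litters on purified casein diet from before weaning, expecting a smaller but persistent background. Give each diet its own plain-water group, and record cell numbers as well as frequencies.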